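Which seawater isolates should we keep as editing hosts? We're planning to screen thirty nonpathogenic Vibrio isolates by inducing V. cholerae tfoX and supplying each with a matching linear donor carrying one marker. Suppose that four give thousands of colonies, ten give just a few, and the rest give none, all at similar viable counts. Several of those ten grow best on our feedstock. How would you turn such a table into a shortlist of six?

Retest the middle ten before ranking them. Your screen measures performance under tfoX alone, and a strain short of the partner regulator QstR can look over 100-fold worse than it would with both expressed. How common that is among weak isolates isn't known.

Give each of the ten an inducible tfoX-qstR plasmid such as pCS32 and run it against its tfoX version. Use independent cultures, no-DNA controls and one of your top four as the positive control. Induce at 30°C with 100 μM IPTG in LB containing an extra 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl, then add 300 ng donor in 28 g/liter Instant Ocean. Frequency is resistant colonies over viable cells. If paired tests are too much work, just use co-expression.

The top four need only tfoX. List the blank isolates as below detection and set them aside, since you shouldn't expect qstR to rescue them. Then pick your six by feedstock growth and each isolate's better frequency, noting which plasmid it needs.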